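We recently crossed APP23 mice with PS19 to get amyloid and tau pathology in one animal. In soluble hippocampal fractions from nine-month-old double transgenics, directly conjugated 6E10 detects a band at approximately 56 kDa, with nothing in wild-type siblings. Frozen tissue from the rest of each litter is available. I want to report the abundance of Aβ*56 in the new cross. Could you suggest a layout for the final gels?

Build the gels around the PS19-only siblings in your freezer. Hippocampal lysate from that line can produce a 6E10 band near 55 kDa despite containing no human APP. Direct conjugation avoids secondary antibody binding to mouse IgG, but would not prevent 6E10 binding tau, and wild-types have no human tau to reveal it.

1. Prepare identical fractions from all four genotypes at nine months, and run them together with synthetic Aβ.
2. Blot a replicate for total human tau. Trust a negative PS19 lane only when its tau matches or exceeds that of the double transgenics.
3. If you use a secondary on any blot, include a secondary-only replicate.
4. If PS19 shows a comigrating band, omit yours from Aβ quantification until you know its identity. Subtraction is unsafe because tau levels may differ.
5. Compare tau immunodepletion with mock depletion, and try recovering the band with Aβ40 or Aβ42 end-specific antibodies.

Support for this artifact is slim and tau remains only the suspected source, so let these checks determine what you call the band.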